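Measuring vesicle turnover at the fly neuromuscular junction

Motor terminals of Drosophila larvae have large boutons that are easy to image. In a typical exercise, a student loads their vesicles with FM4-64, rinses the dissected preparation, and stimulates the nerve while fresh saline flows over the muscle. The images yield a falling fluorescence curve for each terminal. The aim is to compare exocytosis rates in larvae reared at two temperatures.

These curves arise because fusion exposes stained membrane to the bath, allowing dye to depart. FM4-64 departs slowly, however, and flow carries away only what has already dissolved. Membrane can therefore be retrieved still stained. Roughly, k(observed) = f × k(true), where f is the fraction of dye lost per fusion. If half remains, exocytosis appears half as fast.

Collect the curves with a β-cyclodextrin scavenger, Advasep-7 or Captisol, starting near 1 mM. Supply it during the wash, the baseline and, above all, the entire stimulus train. Finish with exhaustive stimulation, subtract the residual fluorescence, and normalize to baseline. For each time window, divide the rate of loss by the starting fluorescence to obtain k.

Support for this approach comes from hippocampal cultures, and laboratories report mixed results, so test it in larvae. Compare FM4-64 alone, FM4-64 with scavenger, and the faster-dissociating FM2-10 with scavenger. Agreement between the last two suggests that each fusion empties a vesicle of dye. If FM2-10 destains faster, improve clearance before comparing the rearing groups.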